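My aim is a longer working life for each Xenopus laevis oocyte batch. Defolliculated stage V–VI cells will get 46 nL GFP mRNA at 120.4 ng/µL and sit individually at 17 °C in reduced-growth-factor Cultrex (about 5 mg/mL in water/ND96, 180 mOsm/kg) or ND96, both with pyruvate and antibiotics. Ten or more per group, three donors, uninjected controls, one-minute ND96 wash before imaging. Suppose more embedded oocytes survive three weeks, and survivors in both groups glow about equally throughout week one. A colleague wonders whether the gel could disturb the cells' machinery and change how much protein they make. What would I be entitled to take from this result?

Your injection delivers about 5.5 ng of mRNA, roughly ten billion copies. That is comparable to the few nanograms of its own message that an oocyte actively translates, so you may be approaching saturation. Could that hide an effect? It could mask modest differences in message stability, but when translation machinery is limiting, a loss of capacity should still reduce GFP output. Your colleague's main concern therefore remains testable, provided the camera is not saturated.

Timing matters more. GFP persists for days, so brightness reflects accumulated protein. Halving synthesis from the outset would roughly halve the signal, whereas halving it on day six might lower the day-seven signal by only about 10%. Matching throughout the week argues against a large, early, sustained disturbance, but says little about later synthesis.

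Comparing only survivors could also conceal damaged cells. However, the gel would have to remove poor expressers preferentially during week one, which is unlikely if early losses are small and embedded cells ultimately survive better.

You could conclude that this embedding formulation improves three-week survival, with no large change in GFP accumulation among survivors during week one at this dose. That reasonably answers the worry about gross disruption, although differences of roughly 20–30% could escape notice, and soluble GFP does not test membrane protein processing. To claim a longer working life, inject previously uninjected oocytes after two and three weeks of storage and measure new expression over the following two or three days, ideally using the protein you intend to study.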